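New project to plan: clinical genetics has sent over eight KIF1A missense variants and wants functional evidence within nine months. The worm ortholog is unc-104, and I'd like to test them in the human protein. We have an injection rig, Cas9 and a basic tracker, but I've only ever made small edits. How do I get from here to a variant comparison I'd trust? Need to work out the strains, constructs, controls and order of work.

I'd build one single-copy wild-type human KIF1A strain, prove that it rescues, then make the eight variants as small edits in it. Human KIF1A can rescue unc-104 mutants, but you need to establish how well it works at single copy.

In month one, agree the reference transcript with the clinicians and get each variant's zygosity and inheritance. Order the roughly 5 kb coding sequence, codon optimised with three or so synthetic introns. Meanwhile, set up tracking with N2 and unc-104(e1265).

In months two to four, insert it at the unc-104 locus, replacing the worm coding region. I'd start with the native promoter, GFP::T2A, KIF1A with its stop codon and the unc-54 3' UTR, followed by the selection cassette. A human cDNA between the native promoter and native 3' UTR can be transcribed yet act like a null, possibly from too little protein. This layout avoids that for PTEN at daf-18, but may not carry over to unc-104, and it's unclear which part matters, so copy it whole and test rescue. Keep the native UTR if its regulation proves essential.

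For a first large edit, I'd use a loxP-flanked neomycin and pharyngeal GFP cassette with 500 to 700 bp arms and inject about 60 worms. Leave the cassette in all the human lines, where it also simplifies crosses. Make a matched deletion too, and keep it and any poorly rescued lines balanced, since severe loss leaves worms barely viable. Sequence the whole insert and outcross twice. Test the construct as a neuronally expressed array in e1265 for an early read on rescue.

Make month four your decision point. If only the array rescues, suspect the knock-in's expression, even with a positive RT-PCR. If rescue is too weak to resolve partial defects, edit conserved residues directly in unc-104, which often suits motor domain variants. For unconserved residues, use a stronger neuronal promoter at a single-copy landing site off chromosome II, where unc-104 lies.

Spend months five and six making two independent lines per variant, plus a known pathogenic control such as R254Q and two or three benign population variants. Ask the clinical lab early how many controls they require, as moderate-strength evidence generally takes at least eleven classified variants.

That leaves two months for assays and one for slippage. Measure crawling speed and thrashing in about 30 staged adults per line on three days, blind, against the wild-type human strain. Check protein levels and add a red synaptic vesicle marker such as mCherry::RAB-3, because hyperactive variants can misplace vesicles yet move fairly normally. Test heterozygotes over the wild-type human allele too, as many KIF1A variants act dominantly.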